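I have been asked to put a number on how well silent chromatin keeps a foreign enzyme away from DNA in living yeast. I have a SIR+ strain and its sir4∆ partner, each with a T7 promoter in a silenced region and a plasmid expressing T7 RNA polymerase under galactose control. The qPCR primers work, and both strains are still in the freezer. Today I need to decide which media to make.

My first thought is to grow everything in galactose, so that induction speed cannot matter. But then thousands of polymerase molecules would have generations in which to get at one promoter. Silent chromatin leaks under that exposure, and protection of a hundredfold or more can look like a mere two- or threefold. Brief openings during replication might explain this, though that is unproven.

So I need to control when exposure starts. My plates will contain no galactose, and I will grow three starters per strain in selective 2% raffinose, since glucose would delay induction. At OD600 0.7, I will save an uninduced sample, add galactose to 2%, and harvest at 0.5, 1, 2, 4 and 8 hours, diluting to keep the density steady.

Using random-primed total RNA, I will divide reporter/control in sir4∆ by reporter/control in SIR+. I expect to quote the two-hour ratio, labeled with its time, provided a pilot shows strong sir4∆ signal with SIR+ still near baseline. A polymerase immunoblot will address my worry about unequal induction, and polymerase-free cells will give me the background.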